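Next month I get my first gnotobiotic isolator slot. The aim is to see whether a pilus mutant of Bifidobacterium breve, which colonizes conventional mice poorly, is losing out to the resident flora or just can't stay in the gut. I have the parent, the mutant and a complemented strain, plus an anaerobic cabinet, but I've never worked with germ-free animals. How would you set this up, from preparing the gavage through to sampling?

I'd monocolonize first, then compete the strains. A mutant that persists alone in germ-free mice but fails in conventional ones suggests the flora, although monocolonization can hide an adhesion defect because growth outpaces washout.

Use five or six adults per strain, ideally in separate isolators or sealed cages, since strains spread between ordinary cages. With only one isolator, give a 1:1 mix of distinguishably marked parent and mutant, and test monocolonization and complementation later.

Grow cultures anaerobically overnight in MRS with 0.05% cysteine, wash, and resuspend in reduced PBS for 10^8 to 10^9 CFU in 100 to 200 microlitres. Check purity and back-plate. Have the facility pass airtight tubes through the port with its validated sterilant and contact time. Rehearse this with a spare tube to check survival, and practise gavage in isolator gloves.

Confirm germ-free status before dosing. Plate weighed fresh pellets on days 1, 3 and 7, then weekly for four weeks, including aerobic contamination plates. Plate the complemented strain with and without selection to catch plasmid loss. At the end, count contents and washed tissue separately from ileum, caecum and colon.

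Equal counts at one dose are inconclusive, since a permissive host may let a poor colonizer catch up. If the strains match, try lower doses, down to the least that reliably establishes the parent. Even small inocula may fill an empty gut, so keep the competition.

If the mutant holds up, introduce conventional flora to some mice outside the isolator and follow counts on mupirocin agar with your strain's selection. A mutant-specific fall is your most direct evidence.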